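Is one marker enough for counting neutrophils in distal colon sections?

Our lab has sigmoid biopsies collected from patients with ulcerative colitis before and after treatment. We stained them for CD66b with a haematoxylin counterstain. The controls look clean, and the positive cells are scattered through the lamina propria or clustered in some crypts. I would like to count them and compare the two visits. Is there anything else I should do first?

Best answer: You can go ahead with the stain you have. The case in which a standard neutrophil marker also labels the normal distal lining concerns Ly6G in mice. Their distal colonocytes express that protein themselves, so counting there requires another marker and removal of epithelial cells from the tally.

Your biopsies come from patients. Humans have no direct Ly6G orthologue, and that finding gives you no reason to distrust CD66b or to add an epithelial exclusion stain. The distribution you describe fits active colitis, and the clusters within crypts belong in your assessment.

Follow ordinary good practice. Blind the slides, choose fields by a rule fixed in advance, and use the same detection settings for both visits. Check a selection of positive cells against an adjacent H&E section, since eosinophils can also carry CD66b. Review crowded crypt abscesses by eye, because software tends to merge touching cells. Normalise to the amount of mucosa examined in the same way throughout, and analyse the two visits as paired observations for each patient.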